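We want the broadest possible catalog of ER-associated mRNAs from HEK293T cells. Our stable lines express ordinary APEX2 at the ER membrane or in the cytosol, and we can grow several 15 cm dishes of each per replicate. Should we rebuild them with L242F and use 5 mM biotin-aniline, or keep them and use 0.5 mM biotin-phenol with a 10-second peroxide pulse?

Labeling of passing cytosolic RNA is the usual objection, but your cytosolic line supplies the reference for that. The second option does reuse a protein-labeling dose for RNA, and a recipe made for one molecule can be inefficient with another. This matters when material is scarce, where the extra recovery from 5 mM biotin-aniline can help you reach a usable library.

You have dishes to spare, however, and more RNA need not mean more transcripts identified. At the ER in these cells, ordinary APEX2 with 0.5 mM biotin-phenol is just as specific and gives slightly broader coverage.

Keep your lines. Label both identically with 0.5 mM biotin-phenol and 10 seconds of 1 mM peroxide, then set the enrichment cutoff by ROC analysis of known positives and negatives.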